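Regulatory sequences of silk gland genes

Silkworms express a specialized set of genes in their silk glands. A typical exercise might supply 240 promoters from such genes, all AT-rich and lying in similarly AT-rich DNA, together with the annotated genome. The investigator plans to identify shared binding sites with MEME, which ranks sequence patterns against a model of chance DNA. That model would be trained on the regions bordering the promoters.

In AT-rich mouse olfactory receptor promoters, such a local background hides the real homeodomain motif from MEME, and a genome-wide promoter background reveals homeodomain-like motifs. The effect is not established for silkworms, where it would mean losing genuine sites unnoticed.

Therefore, withhold some promoters and search the others under both backgrounds. Search again after masking the dominant motif, and scan directly for expected motifs that remain missing. Rerun the genome-wide-background search on a few shuffles retaining dinucleotide frequencies. Retain an additional motif only when it outperforms those shuffles and the withheld promoters contain more sites than their own shuffles do.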